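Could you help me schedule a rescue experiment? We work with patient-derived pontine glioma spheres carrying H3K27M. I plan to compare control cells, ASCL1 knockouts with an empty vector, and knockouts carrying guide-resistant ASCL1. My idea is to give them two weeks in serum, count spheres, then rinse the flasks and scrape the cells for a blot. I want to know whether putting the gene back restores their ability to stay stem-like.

Book the incubator for at least five weeks. In the pontine line DIPG-XIII, controls and ASCL1 knockouts both lose their spheres in serum, and controls regrow them only after two to three weeks of increased death. I'd bet on something similar in your cells, though not every line need oblige. At two weeks, you could have three flat cultures and no visible defect to rescue.

1. Start with a few flasks per group. To be safe, use stocks that have never seen serum, since serum-selected spheres come back within days.

2. As a first try, I'd seed 1 million dissociated cells per T25 in high-glucose DMEM/F-12 with 10% fetal bovine serum. Grow all three groups in stem medium too, so you can spot a general growth defect.

3. When feeding, spin down the floating cells and put them back. Above all, keep going when the cultures look as though they are dying.

4. Look every week, as three weeks is sometimes enough, and make the main count at four to five. Average ten random fields at 4x or 10x, then multiply by flask area over field area.

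5. Collect the spheres before rinsing, and blot them separately from the attached cells, probing both for ASCL1. Attached DIPG-XIII controls have almost none by about ten weeks and resemble knockouts in expression, so scraping alone could hide your difference.

6. If the attached fractions look alike, replate some in stem medium. Attached DIPG-XIII controls take off quickly, while knockouts recover late or never.

If your knockouts stay bare, don't call them differentiated on that basis, since death or arrest would give the same count. If controls have no spheres by about ten weeks, move to another assay. Otherwise, judge the construct on the late count, and accept reproducible regrowth above the empty-vector group as rescue even if it falls short of the controls.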